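How much of a specimen must survive for us to measure it? Take a spider left for years in 95% ethanol on a shelf. Its RNA can still give thousands of coding sequences, probably because drying slows breakdown, and because overlapping fragments are enough.

Or take vesicles shed by cells, treat them briefly with detergent, and dye what remains. Cells given this supposed blank can show nearly the usual fluorescence. We don't know why, but twice now a signal has outlived its expected destruction.

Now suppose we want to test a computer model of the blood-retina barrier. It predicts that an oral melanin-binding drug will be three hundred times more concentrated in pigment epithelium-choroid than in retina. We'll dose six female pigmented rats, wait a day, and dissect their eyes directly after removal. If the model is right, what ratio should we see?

Notice that we're insisting on untreated material, like a collector who ignores the spider jars. Our drug is the signal presumed fragile, and formalin is the bath we're avoiding. But fresh retina brings pigment with it. Just 1% contamination quadruples its reading, so we'd see about seventy-five and reject a correct model.

Brief fixation gives cleaner retina, and much less drug escapes than diffusion would suggest. Nobody has explained this, and it's barely tested, but expect near-fresh values in pigmented eyes, against half to two-thirds in albinos. So first check your drug in paired fixed and fresh eyes, with the back layers unseparated. If it stays, sample the fluids in place, fix in 10% formalin for 90 minutes, and only then peel the retina.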